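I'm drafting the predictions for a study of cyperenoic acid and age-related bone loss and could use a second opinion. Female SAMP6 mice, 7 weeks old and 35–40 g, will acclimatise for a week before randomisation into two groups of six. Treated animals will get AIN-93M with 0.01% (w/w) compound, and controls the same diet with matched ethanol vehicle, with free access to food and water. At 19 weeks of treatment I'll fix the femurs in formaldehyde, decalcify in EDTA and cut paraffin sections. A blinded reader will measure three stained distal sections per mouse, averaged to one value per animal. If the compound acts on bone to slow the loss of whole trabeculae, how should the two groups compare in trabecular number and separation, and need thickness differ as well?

In sections, trabecular number and separation are usually derived from bone area and perimeter, so decalcification and paraffin shrinkage could shift their absolute values. However, EDTA preserves the collagen outline of the trabeculae, and both groups receive the same processing, so the comparison should hold.

If the compound slows the loss of whole trabeculae, treated mice should have a higher trabecular number and lower separation than controls, usually with a greater bone area fraction. Thickness need not differ, because struts can disappear without the survivors thinning. It could even be slightly higher in controls if their thinnest struts go first. Predict more numerous, more closely spaced trabeculae, and leave thickness as a secondary outcome.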